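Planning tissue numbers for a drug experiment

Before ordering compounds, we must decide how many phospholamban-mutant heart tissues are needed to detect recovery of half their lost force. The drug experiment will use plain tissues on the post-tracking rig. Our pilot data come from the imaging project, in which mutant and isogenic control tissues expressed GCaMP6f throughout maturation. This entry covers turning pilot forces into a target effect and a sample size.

1. Treat the pilot deficit as provisional. Prolonged Ca²⁺ buffering by GCaMP can itself strengthen mutants and weaken controls, leaving your target far too small.
2. Grow both genotypes untransduced, with empty vector and with sensor, across independent batches. Evidence for this rescue is limited, so test it locally.
3. Divide the mutant-to-control force ratio with sensor by that with empty vector. A result above one indicates masking.
4. Set the target to (mean control force − mean mutant force) / 2 using untransduced tissues. Calculate sample size from their variance too, because they represent the untreated disease.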